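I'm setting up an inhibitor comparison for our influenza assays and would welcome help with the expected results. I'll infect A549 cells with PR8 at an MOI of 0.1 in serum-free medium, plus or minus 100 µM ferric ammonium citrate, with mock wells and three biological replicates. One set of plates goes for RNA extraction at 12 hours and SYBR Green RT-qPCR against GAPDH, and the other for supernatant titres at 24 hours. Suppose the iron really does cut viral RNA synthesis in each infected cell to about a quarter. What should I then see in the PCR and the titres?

At an MOI of 0.1, roughly one cell in ten becomes infected. Within the first hour or two, viral genomes reach its nucleus, and by 12 hours newly made RNA should greatly exceed residual inoculum. Budding continues towards 24 hours.

Meanwhile, the cell takes up iron without serum protection, so oxidative injury could mimic inhibition. However, explaining a fourfold titre drop would require disabling roughly three quarters of the producing cells. A549 cells have strong antioxidant defences and store iron in ferritin, making that unlikely with 100 µM for one day. Iron-treated mock wells and raw GAPDH values would reveal damage on that scale.

Released virions also need their haemagglutinin cleaved to infect another cell. No trypsin is listed, so infection should remain largely single-cycle in both arms, with little compounding of inhibition. This does not distort the comparison, provided both supernatants receive the usual trypsin activation for titration.

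The PCR should therefore show the viral target about two cycles later with iron, with GAPDH essentially unchanged, giving relative RNA near 0.25. The 24-hour titres should also fall, roughly fourfold or 0.6 log10, although particle output need not track RNA exactly. If the culture medium does contain trypsin, further rounds of infection could widen the titre difference.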